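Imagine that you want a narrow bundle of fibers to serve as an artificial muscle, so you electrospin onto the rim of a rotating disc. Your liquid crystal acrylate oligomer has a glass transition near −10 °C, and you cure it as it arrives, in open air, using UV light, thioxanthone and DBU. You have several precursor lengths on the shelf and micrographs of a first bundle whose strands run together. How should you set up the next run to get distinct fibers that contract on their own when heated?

Many of you will want to cool the disc, because cold liquids flow slowly. But ask what finally stops the flow. On a disc, just as on a drum, only crosslinking does. Warmth probably speeds propagation, frees reactive ends and weakens oxygen inhibition, and those gains can outrun the faster relaxation. So we aim for rapid gelation.

First, measure the uncured oligomer's clearing point. Provided you stay below it, warm the rim to about 50 °C with an infrared lamp. That is the step to remember. Keep the chamber near 26 °C, and start with 365 nm light at 0.4 W/cm² and a rim speed near 8 m/s.

Second, be generous with initiator. Use 8–16% thioxanthone and 12–20% DBU relative to oligomer mass.

Third, get your spinnability from branching, since long linear chains dilute the reactive ends. React short diacrylates with a tetrathiol, keeping R, twice the moles of tetrathiol divided by the moles of diacrylate, below 0.5. Begin near 0.3 g/mL in chloroform. Shorter precursors will need more branching and more concentrated solutions.

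Fourth, use those precursors to scan crosslink density, (4 − 3R)/(2Mn + RM), where Mn and M are the molar masses of precursor and tetrathiol. Look first around 0.9–1.4 mmol/g, although your window may differ. Much looser networks forget their alignment, and denser ones hardly move.

Finally, spin bundles with and without heat and wash them in dichloromethane. Check shape by electron microscopy and alignment by polarized microscopy, because either can fail alone. If one does, suspect slow curing. Confirm success by load-free thermal cycling and X-ray scattering.

You need that unheated bundle because the evidence is qualitative and comes from one chemistry. Chilling is untested, 50 °C may not be best, and the lamp may also help by drying the fibers.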